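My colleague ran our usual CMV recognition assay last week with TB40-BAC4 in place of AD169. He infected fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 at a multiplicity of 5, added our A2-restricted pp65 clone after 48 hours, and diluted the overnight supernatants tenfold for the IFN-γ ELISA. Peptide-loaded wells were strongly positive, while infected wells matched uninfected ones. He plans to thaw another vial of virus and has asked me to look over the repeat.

A fresh vial may give the same answer, because well-infected cells can go unrecognized in this design. His expectation comes from AD169, whose large pp65 cargo probably allows presentation before evasion begins. With less antigen, US11 seems to be enough, even though TB40-BAC4 has lost US2, US3 and US6. Adding IFN-γ need not restore recognition.

He should first reassay the leftover supernatants undiluted. The repeat should include uninfected, peptide-loaded and AD169-infected targets, plus an HLA-C*07:02-restricted IE-1 clone, whose allotype largely escapes US11. Treating targets with 300 U/mL IFN-γ for 72 hours before infection strengthens that control, provided he washes before co-culture.

For each clone, he should compute (infected − uninfected) / (peptide-loaded − uninfected). A near-zero pp65 value beside a positive IE-1 response points to poor pp65 presentation. If both respond only to peptide, he should stain for IE-1 before blaming the vial.

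Experience elsewhere is mixed, and engineered T cells added at infection can detect TB40. If he needs a pp65 signal, he should pilot timing, dose and effectors one at a time.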